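Mosquito dissections are meant to estimate how many insects will become able to transmit malaria. Cysts in the gut show that parasites have settled, but the parasites must still reach the salivary glands. In hot conditions many never do, so gut counts greatly overstate infectiousness.

Counts of antiviral particles can mislead too. These particles suppress influenza through an interfering RNA, yet a batch with a normal count can work poorly, probably because particles without that RNA are also counted. Both assays register something that can persist without the ability we care about.

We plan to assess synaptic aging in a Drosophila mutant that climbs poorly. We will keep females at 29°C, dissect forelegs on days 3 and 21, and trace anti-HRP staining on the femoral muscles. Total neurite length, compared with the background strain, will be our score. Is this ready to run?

Not yet, because the score also records presence, which can outlast function. HRP labels neuronal membrane, so a branch without synapses would count, just as a stalled cyst or an empty particle does. We could pass a deteriorating junction as healthy.

On the flight muscles of aging mutants that fly poorly, length often holds or increases while boutons lose Synapsin and dPak. Marker loss is much more consistent than length, whose direction depends on background and perturbation. For legs this is only a suspicion, so run a pilot.

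1. Co-stain for HRP, Synapsin and dPak at both ages, confirming that both markers label young control junctions.
2. Image a fixed region and depth, and identify boutons from HRP alone.
3. Calculate the percentage positive for each marker, using thresholds from young controls.
4. Compare the mutant's decline with its background's, and check against climbing. If markers fall while length holds, make them the primary score.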